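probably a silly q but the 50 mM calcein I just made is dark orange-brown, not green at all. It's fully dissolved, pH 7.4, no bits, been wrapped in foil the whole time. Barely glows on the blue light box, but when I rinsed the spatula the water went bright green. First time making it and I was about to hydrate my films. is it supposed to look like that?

Yes, that's exactly how 50 mM calcein should look, so go ahead and hydrate your films. At that concentration it absorbs strongly enough to look orange-brown and quenches its own fluorescence. Rinsing the spatula diluted it and relieved the quenching, just as will happen when it leaks out of your vesicles.

The one thing worth checking is osmolality, because the calcein and the NaOH used to dissolve it contribute a fair amount. Measure the stock if you have an osmometer, and match your outside buffer with NaCl to within about 10 to 20 mOsm/kg, so the vesicles aren't under osmotic stress. Hydrate above your lipid's transition temperature for 30 to 60 minutes with occasional vortexing. Five freeze-thaw cycles before extrusion will improve loading.

When you remove the free dye on Sephadex G-50 or similar, the vesicles come off first as a faint orange band, ahead of a much larger, brighter band of free calcein. Read a diluted aliquot before and after adding Triton X-100 to 0.1%. A rise of roughly fivefold or more means you're in good shape, while a small rise usually means leftover free dye and calls for a second column. Keep the remaining stock in its foil in the fridge.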